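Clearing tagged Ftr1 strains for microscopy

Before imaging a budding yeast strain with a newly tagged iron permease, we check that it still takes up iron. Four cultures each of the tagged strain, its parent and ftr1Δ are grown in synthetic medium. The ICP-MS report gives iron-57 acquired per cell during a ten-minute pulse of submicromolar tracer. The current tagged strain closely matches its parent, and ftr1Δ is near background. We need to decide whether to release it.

1. Check what was measured. Total iron in nutrient-sufficient yeast can stay normal despite defective uptake, and limited evidence suggests that high molybdenum may then be the only elemental sign. This report measures the uptake rate itself, so buffering of total iron cannot hide a defect.
2. Confirm that ftr1Δ is low, because this shows that the signal depends on the permease. Here it is.
3. Subtract that background and compare the tagged strain with its parent as usual. They match, so record normal uptake and release the strain.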